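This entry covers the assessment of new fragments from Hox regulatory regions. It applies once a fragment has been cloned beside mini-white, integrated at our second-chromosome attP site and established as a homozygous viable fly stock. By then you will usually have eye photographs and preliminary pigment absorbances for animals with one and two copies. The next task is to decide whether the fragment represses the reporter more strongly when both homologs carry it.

1. Raise the fragment-free reporter at the same site alongside your stock. This is essential because mini-white alone can yield far more than double the pigment in homozygotes, so even a line that darkens may be silenced. The excess is site dependent and thinly documented, so measure it.
2. Collect both zygosities of both lines at the same age and sex, since these affect pigment. Pool 30 to 50 heads so that pale samples register.
3. Compute (fragment heterozygote / fragment homozygote) / (control heterozygote / control homozygote), with errors from all four values. This removes the reporter's own response. Scores clearly above 1 indicate pairing-sensitive silencing. Doubling against a sevenfold control rise would give 3.5.
4. Record every pigment value and control/fragment for each zygosity, because either genotype can move the score. Flag readings near background as imprecise.
5. Introduce a Polycomb mutation into both lines to test dependence. Only the fragment line should darken. Include transgene homozygotes, as heterozygotes may not respond.
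6. Repeat at other sites with their own controls before generalizing, because a working element can score negative at one position.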